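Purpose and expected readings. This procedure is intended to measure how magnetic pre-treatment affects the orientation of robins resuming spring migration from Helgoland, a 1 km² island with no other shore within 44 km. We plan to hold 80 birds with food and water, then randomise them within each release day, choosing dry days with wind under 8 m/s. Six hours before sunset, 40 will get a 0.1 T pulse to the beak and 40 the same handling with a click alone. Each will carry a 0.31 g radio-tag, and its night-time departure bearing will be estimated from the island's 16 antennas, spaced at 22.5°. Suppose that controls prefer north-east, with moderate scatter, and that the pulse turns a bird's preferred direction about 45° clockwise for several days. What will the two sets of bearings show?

Control bearings should cluster around north-east (about 45°) and pulsed bearings around east (about 90°), with overlap between individuals. Assuming a scatter of roughly 40° and 30 to 40 usable departures per group, the standard error of the difference will be roughly 10°, so the shift should be clear. The 22.5° antenna spacing adds little error to a group mean.

The antennas record only the first part of each flight, and birds could change course farther out. To distort the comparison, however, something would have to hold early bearings away from the preferred direction, or deflect one group differently. There is no nearby coast to follow or land on, and a robin leaving at night is committing to a long sea crossing. Wind is limited, and randomising within days spreads its effects across both groups. Later corrections would not alter the departure direction being measured.

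The expected reading therefore stands: pulsed birds should leave about 45° clockwise of controls, provided they depart within the several days that the effect lasts.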